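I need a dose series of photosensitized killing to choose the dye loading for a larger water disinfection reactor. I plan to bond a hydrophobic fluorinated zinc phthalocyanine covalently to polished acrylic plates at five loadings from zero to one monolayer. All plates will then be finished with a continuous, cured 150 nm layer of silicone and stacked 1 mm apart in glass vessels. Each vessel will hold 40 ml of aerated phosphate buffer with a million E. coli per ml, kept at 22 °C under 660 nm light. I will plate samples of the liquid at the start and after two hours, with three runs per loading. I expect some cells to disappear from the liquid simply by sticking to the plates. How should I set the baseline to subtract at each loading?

The obvious baseline is the loss from the liquid with dye-free plates, and the question is whether that loss applies at every loading.

A hydrophobic fluorinated dye could change how readily bacteria stick, which would make adhesion rise or fall with dose. Here, however, every plate is finished with the same continuous, cured silicone. Cells meet that surface, and 150 nm is far beyond the reach of the short-range forces through which a buried monolayer could appreciably affect attachment. Covalent bonding and the overcoat also make dark toxicity from leached dye unlikely.

Could the coating prevent killing altogether? Silicone is very permeable to oxygen. Taking an approximate diffusion coefficient of 2 × 10⁻⁵ cm²/s and a singlet oxygen lifetime of 2 × 10⁻⁵ s, the diffusion length is the square root of their product, 2 × 10⁻⁵ cm or 200 nm. Some should therefore escape, although its short life in water confines killing to cells at or very near the plates. That could limit the signal, but it does not change the baseline.

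Heating is controlled by holding the vessels at 22 °C. Any effect of red light alone, along with settling, sticking to glass and death in buffer, is captured by illuminated dye-free vessels. Photodamaged cells might stick differently, but that would be a consequence of treatment, which dark controls at each loading could not measure either.

The plan should therefore use one shared baseline: the silicone-coated, zero-loading plates, illuminated and handled like the rest in each of the three runs. For each vessel, calculate log₁₀ of the starting count divided by the final count, then subtract that run's zero-loading value. The remainder is the dye-dependent loss of culturable cells from the liquid.

Background sticking should be essentially equal across loadings. Confidence in that is high given the continuous coating, and separate baselines are unnecessary.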